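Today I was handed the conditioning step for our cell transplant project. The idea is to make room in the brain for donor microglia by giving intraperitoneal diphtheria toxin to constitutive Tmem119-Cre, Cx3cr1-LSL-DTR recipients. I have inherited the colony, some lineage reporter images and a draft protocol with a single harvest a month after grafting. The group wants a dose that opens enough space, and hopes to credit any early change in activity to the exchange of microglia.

A cell can carry the receptor wherever these drivers are active, and adult lung interstitial macrophages strongly express both. They succumb to something like a tenth of the dose that reduces microglia. If I simply push the dose until the brain has room, I should expect to lose them on the way, and a harvest at one month could show no trace of it.

My tissue list has to come first. I'll look up both genes across all organs, stain where the data are poor, and take lung regardless. I'll rank candidates by present Cre protein and high Cx3cr1 promoter activity. The reporter images can't decide this, since labeled cells may survive perfectly well.

Next I need doses low enough to separate the responses. I'll give 0, 50, about 150, or 500 ng once per mouse, and inject littermates lacking the receptor too. I can't assume 500 ng clears most microglia, but I'll go higher or repeat only if brain counts demand it.

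Timing matters just as much. Low-dose lung loss takes under a day, and refilling takes about a week. I'll collect brain and the other organs together on days 1, 3 and 7, plus our grafting and testing days.

For lung cytometry, I'll start with live CD45-positive cells and separate the F4/80-positive, CD11c-high alveolar macrophages so they don't swamp the count. From the remainder I'll take low-side-scatter cells bearing CD11b and F4/80. Those with CD64 are interstitial macrophages, which I'll split by CD206. Those without are monocytes, which I'll split by Ly6C. Neutrophils and eosinophils will tell me about inflammation.

Finally, I'll compare absolute numbers by dose. If nothing hits microglia alone, I'll keep a low-dose group with verified lung depletion and intact microglia throughout. An activity change there would count against our brain-only explanation, though it wouldn't address other high-dose effects. I don't know that lung loss affects activity at all, and the dose ratio is rough, so a new lot or route means titrating again.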